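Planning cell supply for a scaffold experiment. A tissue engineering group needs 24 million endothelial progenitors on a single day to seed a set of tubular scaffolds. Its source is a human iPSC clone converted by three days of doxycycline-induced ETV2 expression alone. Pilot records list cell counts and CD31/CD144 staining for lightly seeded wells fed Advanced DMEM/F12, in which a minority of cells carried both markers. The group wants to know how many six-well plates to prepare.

The natural first move is to divide the target by the pilot's output per well. That scales up a mixed culture, and the scaffolds would receive mostly unwanted cells. Advanced DMEM/F12 suits ETV2-only conversion poorly, in part because its insulin reduces purity. The induction must be corrected before the plates are counted.

Seed about 2 million cells per Matrigel-coated well in mTeSR with 10 µM Y-27632. A day later, rinse the nearly confluent layer and feed plain DMEM/F12 with 1 µg/mL doxycycline, renewing it daily and omitting insulin, serum and growth factors. At 72 hours, purity should exceed 95%, though cell numbers will have dropped. Clones vary, so measure both over three independent runs.

Yield equals viable cells harvested × double-positive fraction ÷ cells seeded. The number of wells equals the target ÷ (yield × cells seeded per well). If the measured yield were 0.5, the group would need 24 wells, or four plates, plus a margin. Any expansion should follow induction and be budgeted with its own measured yield.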